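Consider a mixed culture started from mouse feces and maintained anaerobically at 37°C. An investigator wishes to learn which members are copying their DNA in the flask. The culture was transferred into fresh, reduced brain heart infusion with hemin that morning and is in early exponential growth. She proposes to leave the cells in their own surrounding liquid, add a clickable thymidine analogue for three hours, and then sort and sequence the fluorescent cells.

Incubating bacteria in their own liquid fails when that liquid is supernatant from feces diluted tenfold in buffer. Such supernatant yields almost no EdU signal, probably because it cannot support replication, and is therefore mixed with an equal volume of reduced broth. Here the surrounding liquid is fresh broth, and the culture is already growing in it. The investigator should proceed as proposed, without supplements or a medium titration.

She adds EdU to 20 µM and maintains anaerobic conditions for the three hours. She then fixes in 40% ethanol, clicks with 5 µM far-red azide, washes, and counterstains with SYBR Green. The labeled fraction is the proportion of DNA-stained cells that are positive, less that proportion in a clicked control without EdU. Dividing the required cell count by the product of this fraction, the event rate and the recovery gives the sorting time.

Sorted cells are compared with the whole incubated culture, with starting material and sheath fluid also sequenced. The answer applies to the flask, as she intended, although some growing species may not incorporate EdU.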